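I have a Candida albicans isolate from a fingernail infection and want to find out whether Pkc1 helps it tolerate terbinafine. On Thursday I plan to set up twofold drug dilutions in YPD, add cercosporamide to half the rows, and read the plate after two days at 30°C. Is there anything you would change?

Yes, swap cercosporamide for staurosporine. Although more selective, cercosporamide can give a false negative with terbinafine and reportedly makes hypersensitive mutants resistant to it. Its success with other ergosterol inhibitors does not carry over, since compatibility depends on the particular drug.

Titrate staurosporine alone, add the highest dose sparing about 90% of growth, and look for a lower terbinafine MIC80, normalizing each row to its terbinafine-free well. The evidence across isolates is thin, so check that the inhibitor does not improve growth under terbinafine. Sensitization would implicate Pkc1, pending genetic confirmation.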